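A yeast biologist who sees fluorescent cargo inside a mutant's peroxisomes would naturally assume that transport is intact. Yet cells make far more of the carrier Pex7 than they need, and deliveries can continue despite a defect. With about a tenth as much carrier, wild type copes while the mutant falters.

A membrane biochemist can be similarly deceived when testing a protein's attachment to lipid rafts. Weak and strong attachments both survive cold detergent, and both yield to warm detergent. An intermediate temperature can release the weak while sparing the strong.

In each case, extreme conditions pin the measurement at one end of its range.

**Worked case**

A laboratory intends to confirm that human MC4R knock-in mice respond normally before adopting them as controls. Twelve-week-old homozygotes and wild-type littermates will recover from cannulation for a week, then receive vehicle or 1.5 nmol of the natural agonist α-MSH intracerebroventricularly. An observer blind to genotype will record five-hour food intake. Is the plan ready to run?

Normality is to be inferred from a single powerful input. Such an input can carry both an efficient and an inefficient system to the end of the scale. Abundant agonist here corresponds to abundant Pex7 or to cold detergent, and reduced feeding to successful import or retention. The genotypes will look alike, and an impaired line will be accepted. As with temperature, the useful setting is intermediate, since too little agonist moves neither group.

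The plan therefore needs different doses. Even the natural ligand conceals this line's reduced sensitivity at about 200 pmol, whereas about 40 pmol exposes it. These are empirical starting points with limited support.

First locate the lowest dependable dose in wild-type littermates. Then compare vehicle, that dose and a fivefold higher one, initially using 2 µL of α-MSH at 20 and 100 pmol/µL. Inject two hours before darkness, normalize intake to individual baselines, and test the genotype-by-dose interaction. If both doses act maximally in both genotypes, go lower before declaring equivalence.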